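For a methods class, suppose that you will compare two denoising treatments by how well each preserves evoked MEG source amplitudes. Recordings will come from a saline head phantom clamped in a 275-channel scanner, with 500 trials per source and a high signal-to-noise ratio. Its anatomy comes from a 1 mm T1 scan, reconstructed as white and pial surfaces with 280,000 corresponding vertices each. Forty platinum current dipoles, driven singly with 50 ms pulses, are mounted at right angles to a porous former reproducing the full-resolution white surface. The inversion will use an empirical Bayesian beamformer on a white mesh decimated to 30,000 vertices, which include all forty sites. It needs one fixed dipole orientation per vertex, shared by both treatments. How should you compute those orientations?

The orientations should match the physical sources, and here you know how those were built: each dipole is perpendicular to a former reproducing the full-resolution white surface. You can judge each candidate against that fact.

The convenient choice is to compute normals on the decimated mesh. However, keeping 30,000 of 280,000 vertices produces larger triangles that cut across folds, so a normal can tilt even though its vertex has not moved. Retaining all forty sites preserves their positions without guaranteeing their directions. Beamformers can be particularly sensitive to such lead-field errors at high signal-to-noise ratio, losing amplitude as a result. Sharing the orientations does not ensure that this cancels, because each denoising treatment changes the covariance from which the weights are derived.

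You could instead use the vectors linking corresponding white and pial vertices. These are attractive in a living brain, where they approximate the direction of cortical columns. Your phantom has no columns, however, and the pial surface played no part in mounting its dipoles. Wherever a link vector departs from the white normal, it also departs from the source. The same objection applies to pial normals, while averaging normals over a patch suits an extended source rather than a small dipole driven alone.

Might the full-resolution normals be too noisy because of segmentation errors? In a person they might, but the former reproduces this very surface, so its irregularities are part of the true geometry. Estimating orientations from the recordings would offer little in return for letting the data under comparison influence the reference.

Compute the vertex normals on the original 280,000-vertex white surface, by averaging the adjacent face normals and scaling to unit length with a consistent outward sign. Then carry them unchanged to the 30,000 retained vertices for both treatments. You can expect them to match the forty dipoles to within mounting and registration tolerance, and I am highly confident that this is the right choice.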